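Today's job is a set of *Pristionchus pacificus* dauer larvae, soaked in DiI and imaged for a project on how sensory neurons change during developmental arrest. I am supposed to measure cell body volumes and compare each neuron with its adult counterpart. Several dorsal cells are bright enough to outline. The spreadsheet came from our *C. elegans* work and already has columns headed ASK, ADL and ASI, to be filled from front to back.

Filling those columns in order could pass off a difference between two neurons as shrinkage of one. The headings are wrong even for adults, whose dorsal trio is most likely ADF, ASK, ADL, with ASI unstained. Dauers may take up dye differently again, so a familiar row does not guarantee familiar members.

I will map each stage separately. First I will find the axon that misses the amphid commissure, reaches the nerve ring laterally and splits up and down. Its cell is ADL, and I will place the neighbors relative to it, including unstained ones.

Then I will try DiO, which fills ADL and ASJ in adults, along with *Ppa-odr-7* for ADF and AWC and *Ppa-odr-3* for ASK and the putative AWA. Each needs checking against dauer anatomy. Endings come last. The adult front cell has two cilia on a bulbous base, but I cannot assume the same shape or distance in dauers.

I will compare volumes only for cells identified independently at both stages, keeping the names provisional.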